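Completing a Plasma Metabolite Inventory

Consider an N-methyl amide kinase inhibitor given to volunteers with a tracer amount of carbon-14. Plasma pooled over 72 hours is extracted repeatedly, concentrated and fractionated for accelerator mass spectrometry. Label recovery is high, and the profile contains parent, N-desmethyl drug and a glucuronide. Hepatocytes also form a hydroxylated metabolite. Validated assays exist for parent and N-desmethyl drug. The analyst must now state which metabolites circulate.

Analyze fresh, minimally processed plasma by LC-MS before closing the inventory. During a long preparation, an N-hydroxymethyl metabolite can lose formaldehyde and be counted as N-desmethyl drug. Recovery stays high because the label remains, and the profile looks normal because the product was expected. Any analysis of that extract inherits the error.

1. Set aside untouched frozen aliquots before making pools.

2. List the metabolites known from incubations, animals and earlier clinical samples, together with likely breakdown products. A glucuronide lacking its hydroxylated precursor is a reason to search, though it does not prove that the precursor circulates.

3. Thaw aliquots covering the 72 hours and perform one cold protein precipitation without evaporation. Run them promptly by high-resolution LC-MS beside the full extract. Seek every candidate, including parent plus 15.995 Da and parent minus 14.016 Da, and verify retention time and fragmentation.

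4. Compare metabolite-to-parent signal ratios. Disappearance after full processing indicates a preparation artifact. To test for conversion, add a standard or hepatocyte incubate to blank plasma and apply both procedures.

5. Divide the validated assay's area under the concentration-time curve (AUC) by the radioprofile AUC over the same interval, separately for product and parent. A distinctly lower ratio for the product suggests an inflated peak. Similar ratios leave conversion possible, since it may be small or affect both methods.

6. Report anything found only in fresh aliquots as circulating but unquantified, and its product as a possible sum of both. LC-MS responses vary between compounds, so quantification requires a calibrated, stability-controlled assay. Pending the fresh analysis, write "not detected in processed extracts."

The evidence for this problem is narrow, and neither the responsible step nor the extent of loss is established. The spiking test shows how a particular compound behaves. Where a metabolite demonstrably survives storage and workup, its missing peak does support a level below detection.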